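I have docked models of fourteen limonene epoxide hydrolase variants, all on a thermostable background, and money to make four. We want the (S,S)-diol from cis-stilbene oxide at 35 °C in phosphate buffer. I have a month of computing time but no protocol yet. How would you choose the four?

Your reacting carbons carry large, conjugating rings, so getting into position and reacting may have different requirements. A test of the first stage then misses failure at the second. Cytomegalovirus, for instance, can bind cells normally on ice under an inhibitor that reduces retention at body temperature, possibly by blocking a later, firmer grip.

Your equivalent of the cold assay would be counting near-attack conformations. Simulated water stops about 2.8 Å from carbon, whereas the deciding clashes and ring alignment apparently arise in the transition state, usually at about 2.4–2.7 Å. Counts can therefore select no better than guessing.

Compare the two transition states instead, in clusters of 300–350 atoms optimized with B3LYP-D3(BJ)/6-31G(d,p). Add zero-point and solvation corrections to larger-basis energies. After reproducing known variants of both preferences, make the four that most favour (S,S) while keeping accessible barriers.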